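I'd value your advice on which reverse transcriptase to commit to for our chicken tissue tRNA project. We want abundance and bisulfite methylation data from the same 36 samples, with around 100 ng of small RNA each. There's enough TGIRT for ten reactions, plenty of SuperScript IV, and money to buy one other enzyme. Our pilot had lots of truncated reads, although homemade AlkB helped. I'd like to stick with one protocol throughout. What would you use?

I'd buy Induro and use it throughout. Like TGIRT, it is a group II intron enzyme that reads through many tRNA modifications. Your TGIRT won't cover 72 libraries, and SuperScript IV generally stalls more.

Keep AlkB, since it helped, using one batch for everything. Deacylate and demethylate each sample, then split it, roughly 25 ng for abundance and 75 ng for bisulfite. Repair ends after conversion, and use adapters with UMIs. Start with 42°C overnight for reverse transcription, which favours readthrough. Use the abundance libraries to check whether Induro reads modified U20 as C, as TGIRT can despite AlkB, since that mimics m5C when U20 and C20 genes are pooled.

First test two spare samples against TGIRT, with an unmodified transcript as a conversion control. Stops at positions 58, 37 or 26 suggest modifications, while scattered ends after bisulfite suggest breakage, which needs gentler conversion. MarathonRT is a good alternative if Induro is unavailable, and SuperScript IV with AlkB is a workable, more biased fallback.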